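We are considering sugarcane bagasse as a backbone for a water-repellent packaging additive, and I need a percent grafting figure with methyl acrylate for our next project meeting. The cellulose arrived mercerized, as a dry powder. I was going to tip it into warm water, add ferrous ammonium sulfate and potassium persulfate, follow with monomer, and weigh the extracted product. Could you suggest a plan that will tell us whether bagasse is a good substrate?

A run made straight from the bag could label bagasse unreactive when it is merely unswollen. Drying probably hides the grafting sites inside closed pores, and this can cost nearly the whole yield.

Weigh out replicate 0.5 g portions. Give half of them 24 hours of gentle stirring in 100 mL of room-temperature water, and add water to the rest just before reaction. Bagasse may need a different time, so extend the soak until the result is steady, and report that value.

Use flasks with condensers in a hood, retaining the water and leaving them under air. At 40 °C, add the iron and persulfate at a 1:1 molar ratio, with a few millimolar as a first guess. Stir for 10–15 minutes, feed in distilled monomer to 0.24 mol/L, and allow two hours at 55–65 °C. After washing, 72 hours of acetone Soxhlet extraction and drying, calculate 100 × (final mass − initial mass) / initial mass. If soaked portions also disappoint, examine temperature, persulfate and time before trying nitrogen.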